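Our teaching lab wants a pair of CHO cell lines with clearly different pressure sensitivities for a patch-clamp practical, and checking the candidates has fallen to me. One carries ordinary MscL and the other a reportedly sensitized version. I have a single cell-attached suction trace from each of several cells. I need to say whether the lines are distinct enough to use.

I shouldn't reject this pair on single traces. In neurons, the first pulls often give flickery partial responses whose thresholds hardly distinguish variants. Repeated suction can uncover big, smooth full responses that stop promptly on release, and those carry the difference. The evidence is slim even in neurons, so I must see whether CHO patches convert too.

Using matched 6–10 MΩ tips, I'll pilot roughly ten cycles to 150 mmHg with recovery between them, then standardize speed, rest and maximum count. I'll sort coded traces by shape with pressure concealed, keeping only those that return to baseline. After reading the pressure where current starts, I'll average within each class and cell. My verdict will rest on full thresholds alone, with partial thresholds, cycles to conversion and the share of unconverted patches listed separately.

I'll look for a plateau across cycles, agreement after excision and no comparable current in reporter-only CHO cells. If conversion occurs here, the class handout must tell students to keep cycling.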